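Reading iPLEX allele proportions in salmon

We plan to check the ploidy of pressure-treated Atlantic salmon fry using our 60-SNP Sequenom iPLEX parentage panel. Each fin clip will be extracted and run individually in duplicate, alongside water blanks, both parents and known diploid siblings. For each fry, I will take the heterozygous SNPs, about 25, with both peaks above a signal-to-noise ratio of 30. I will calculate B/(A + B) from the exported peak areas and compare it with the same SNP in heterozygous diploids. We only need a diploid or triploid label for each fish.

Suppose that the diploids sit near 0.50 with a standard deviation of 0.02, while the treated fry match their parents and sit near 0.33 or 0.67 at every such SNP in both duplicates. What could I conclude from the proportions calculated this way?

A heterozygous diploid has one copy of each allele, while a heterozygous triploid is AAB or ABB, so the expected proportions are one half, one third and two thirds. Your treated fry sit about eight diploid standard deviations from the middle, at around 25 SNPs and in both duplicates. Random measurement error is not a credible explanation.

The usual worry with iPLEX is that peak area is only roughly proportional to allele dose, because alleles can amplify, extend or ionize unequally. But you are comparing each SNP with itself in known diploids, and those sit near 0.50, so there is little bias to correct. Your signal threshold makes baseline noise a minor contributor. Selecting strong peaks could exclude some lopsided heterozygotes, but it would not move balanced ones to thirds.

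Mixed DNA can also produce unequal peaks, and water blanks would not catch carryover between fin clips. However, a mixture of diploid relatives should give different proportions depending on their genotypes. In particular, SNPs at which both were heterozygous would stay at 0.50. You see thirds at every heterozygous SNP, with alleles that fit the parents, which makes contamination very unlikely.

Salmon do retain duplicated regions from an ancient genome duplication, and assays that amplify two loci can mimic altered dosage. That should affect the diploid siblings and parents too, though, and only at particular markers. Likewise, a single extra chromosome would shift only the SNPs it carries, whereas a parentage panel normally spans many chromosomes. A substantial mixture of diploid and triploid cells in the fin would pull the values toward 0.50.

The pattern also fits the treatment. Pressure causes retention of the second polar body, adding a maternal chromosome set. Whether those two maternal copies are identical or differ through recombination, any SNP showing both alleles must then have a ratio of two to one.

You can conclude with high confidence that these fry are triploid. The proportions as you calculate them are sufficient for that label, so go ahead.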